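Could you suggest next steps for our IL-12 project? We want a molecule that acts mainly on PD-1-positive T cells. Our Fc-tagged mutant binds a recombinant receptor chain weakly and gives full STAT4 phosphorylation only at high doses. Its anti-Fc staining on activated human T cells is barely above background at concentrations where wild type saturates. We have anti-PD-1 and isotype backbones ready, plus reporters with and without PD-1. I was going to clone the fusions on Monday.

Go ahead and clone them. A weakened cytokine can gain little from targeting when it still attaches to cells through its other receptor chain, since the antibody then supplies a redundant anchor. Your staining rules that out: the mutant has lost binding to cells with the complete receptor, yet it can still signal.

Titrate both fusions on both reporters, and divide the isotype fusion's EC50 by the anti-PD-1 fusion's EC50. Advance the molecule if that ratio is well above one with PD-1 present and near one without it.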